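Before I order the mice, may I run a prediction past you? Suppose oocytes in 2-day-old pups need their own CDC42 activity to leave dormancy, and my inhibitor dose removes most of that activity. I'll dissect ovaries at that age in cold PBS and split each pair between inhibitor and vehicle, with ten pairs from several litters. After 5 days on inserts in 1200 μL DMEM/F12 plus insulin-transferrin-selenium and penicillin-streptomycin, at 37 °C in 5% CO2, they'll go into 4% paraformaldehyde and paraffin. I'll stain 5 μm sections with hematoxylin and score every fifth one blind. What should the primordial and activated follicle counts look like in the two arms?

I'll start with what insert culture relies on: tissue small enough to be fed by diffusion, and a process that runs without signals from the rest of the animal. Losing blood supply and hormones could distort survival or activation, and in an adult ovary it would. But a 2-day-old mouse ovary is well under a millimetre thick, and initial follicle activation depends on local signals such as KIT ligand, without needing gonadotropins. Culture may shift the baseline, but to erase your contrast it would have to nearly stop activation or destroy much of the tissue. Neither is likely over five days, and 1200 μL suits a standard six-well insert with the ovary under a thin film.

Next I wonder about insulin, which stimulates the PI3K–AKT pathway that wakes oocytes. Could it bypass the block? It would have to override the requirement you've stipulated, and most primordial follicles stay dormant in this kind of medium, so it is hardly an overwhelming stimulus. Both members of each pair also receive the same amount.

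Then there is timing. At two days, nests are still resolving into follicles, and some central oocytes have already begun the first wave of growth. The inhibitor cannot undo that, so the treated count won't reach zero. Still, few follicles are growing at dissection and many more normally start over the next five days, which leaves plenty of activation to block.

On your assumptions, I expect clearly fewer activated follicles, with enlarged oocytes and cuboidal granulosa cells, in the inhibitor ovary of most pairs. As a rough estimate, vehicle ovaries should contain a few hundred activated follicles and a few thousand primordial ones, after counting oocytes with visible nuclei and scaling for section sampling. Primordial counts should be similar or slightly higher with inhibitor, since the follicles held back add little to that large pool, and totals should be about equal. I'd order the mice.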